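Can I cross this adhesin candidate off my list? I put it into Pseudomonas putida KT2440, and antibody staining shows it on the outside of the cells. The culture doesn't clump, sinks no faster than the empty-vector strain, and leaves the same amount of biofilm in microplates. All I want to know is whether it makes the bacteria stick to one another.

Not yet. Both tests can miss attachments that form only between tightly packed cells. Spin equal volumes at matched density in identical tubes, and **leave each pellet intact under its supernatant**. Roll at 33 rpm and follow OD600 at the top for two hours, adjusting these lightly tested settings until your control disperses gradually. Compare areas under the curves from at least three independent experiments. A smaller area suggests greater cohesion, provided total OD matches after a final resuspension. So far, you have only addressed clumping in suspension and surface attachment.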